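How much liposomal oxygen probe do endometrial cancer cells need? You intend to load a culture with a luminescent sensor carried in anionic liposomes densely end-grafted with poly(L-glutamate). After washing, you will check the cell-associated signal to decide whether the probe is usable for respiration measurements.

A quick verdict could blame the probe for dimness caused by its carrier. This graft lowers association some tenfold in at least one ovarian cancer line, whereas layering the polymer onto poly(L-arginine) raises it about as much. Grafted hyaluronan, however, aids uptake in CD44-rich liver cancer cells, so endometrial cells need their own comparison.

Apply bare, grafted and layered liposomes at equal lipid and oxygen levels. Wash, subtract backgrounds and correct for particle brightness. If the graft matches or beats bare liposomes, keep the dose. If it trails badly, change to the better alternative.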